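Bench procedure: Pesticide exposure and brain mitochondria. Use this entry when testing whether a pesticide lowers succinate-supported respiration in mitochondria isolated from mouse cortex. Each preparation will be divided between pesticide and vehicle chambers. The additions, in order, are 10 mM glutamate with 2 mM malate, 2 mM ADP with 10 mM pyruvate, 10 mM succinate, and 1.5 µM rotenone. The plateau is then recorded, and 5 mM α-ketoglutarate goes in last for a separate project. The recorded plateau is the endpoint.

α-Ketoglutarate is a concern when it is already in the chamber as the succinate rate is read. Starting mouse brain mitochondria on it, in place of glutamate, depresses that rate by approximately 40% or more despite rotenone and can obscure a treatment effect. In this procedure it arrives after the endpoint has been recorded. It cannot affect an earlier reading, so the order needs no change.

1. Calibrate the oxygen sensors and fill clean chambers with respiration medium at the assay temperature. Both chambers need the same baseline conditions.

2. Load equal amounts of mitochondrial protein, and add pesticide or the same volume of vehicle. Pairing within a preparation keeps isolation quality from being mistaken for toxicity.

3. Add the glutamate and malate, and let the slope settle. This is the appropriate start for a run that will go on to succinate.

4. Add the ADP and pyruvate, and record the steady rate. This provides the complex I-linked reading.

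5. Add the succinate and then the rotenone. Blocking complex I leaves the complex II-linked rate that the screen is meant to compare.

6. Record a stable plateau while oxygen is still plentiful, and mark the interval. The mark tells whoever analyses the trace which section to use.

7. Add the α-ketoglutarate and file the remaining trace under the other project. That section answers a different question.

8. Wash the chambers thoroughly, with ethanol rinses followed by water. Rotenone clings to surfaces and would inhibit the next sample.

9. Divide each plateau by protein and calculate the pesticide-minus-vehicle difference for every preparation. Use absolute rates, since a control ratio can miss a fall in both of its parts.

10. Report the mean paired difference with its confidence interval, and accept it as the pesticide's effect on succinate-supported respiration without further substrate controls.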